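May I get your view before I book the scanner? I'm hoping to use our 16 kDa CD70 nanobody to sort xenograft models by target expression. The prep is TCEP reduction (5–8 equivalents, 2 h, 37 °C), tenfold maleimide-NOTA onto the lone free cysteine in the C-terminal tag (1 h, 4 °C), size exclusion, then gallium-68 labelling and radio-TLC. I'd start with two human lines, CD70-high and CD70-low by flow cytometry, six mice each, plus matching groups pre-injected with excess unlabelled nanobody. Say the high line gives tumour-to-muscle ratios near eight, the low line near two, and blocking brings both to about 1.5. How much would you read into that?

Let's start with the molecule. Could NOTA spoil CD70 binding? We're attaching one small chelator to the C-terminal tag, at the opposite end of the domain from the binding loops, so obstruction is unlikely. We'd need TCEP to open the internal disulfide and let maleimide in, but that bond is buried and usually survives mild reduction. Serious damage would also erase blockable uptake, so it couldn't explain a ratio of eight that falls to 1.5.

Next, could the high line simply be better perfused or leakier? That would have to produce a fourfold gap, and passive accumulation would persist under blocking. We instead see both lines converge. Subtracting that shared floor leaves about 6.5 versus 0.5 of saturable signal, in the order that flow cytometry predicts.

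So we could read that result as good evidence of CD70-specific uptake that separates high from low expressers, and I'd book the scanner. We wouldn't treat the ratios as proportional receptor counts, or claim that two versus 1.5 firmly detects low expression. With injected mass and imaging time matched, we have a sound basis for sorting models into high and low, while finer ranking would need intermediate lines.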